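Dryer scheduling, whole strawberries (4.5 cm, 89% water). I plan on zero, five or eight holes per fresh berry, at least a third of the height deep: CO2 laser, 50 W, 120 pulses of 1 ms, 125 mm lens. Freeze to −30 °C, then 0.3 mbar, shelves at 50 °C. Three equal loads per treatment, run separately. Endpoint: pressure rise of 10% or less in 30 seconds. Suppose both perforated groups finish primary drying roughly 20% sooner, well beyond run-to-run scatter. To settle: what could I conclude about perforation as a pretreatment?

The skin of a whole strawberry resists vapour flow, and so does the dry layer that thickens as the ice retreats. Holes roughly 1.5 cm deep bypass the skin and shorten the route out of the core, so faster sublimation makes physical sense.

Could the laser char and seal the hole walls? Each hole receives 50 W for a total of 0.12 s, or 6 J, enough to evaporate roughly 2 to 3 mg of water. In tissue this wet, evaporation takes up most of the heat, so any scorching should be slight. More decisively, sealing would slow vapour escape and push the perforated berries towards the control time. It could shrink a benefit, but it could not create a 20% saving. The water removed by drilling, roughly 20 mg for eight holes in a berry weighing tens of grams, is also far too little to explain it.

All treatments share the same freezing, pressure, shelf temperature and endpoint. Running the loads separately means each pressure rise test belongs to one treatment, and the three loads are true replicates. With similar savings in both perforated groups, there is no evident gain from the extra three holes.

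I could conclude that laser perforation is an effective pretreatment, cutting primary drying time by about a fifth for these berries under this cycle. Five holes are enough, and I can schedule that stage at roughly 80% of the unperforated time.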